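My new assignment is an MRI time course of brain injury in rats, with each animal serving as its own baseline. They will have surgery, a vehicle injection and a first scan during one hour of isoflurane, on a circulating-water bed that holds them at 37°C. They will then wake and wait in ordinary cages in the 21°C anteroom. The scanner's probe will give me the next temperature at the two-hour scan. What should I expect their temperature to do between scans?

The heated bed stays in the scanner while the rats wait in a cool anteroom. They can lose 2–3°C within about an hour of waking, even with only vehicle, and the second scan may come too late to show the lowest point. That figure comes from hypertensive rats without brain injury, so my depth and timing may differ, and I can't count on fever to compensate. Cooling protects the brain and could change the lesions I'm following. I'll keep each cage half over a 37°C mat through the first six hours and take core readings at waking and at 20, 45, 60, 90 and 120 minutes.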